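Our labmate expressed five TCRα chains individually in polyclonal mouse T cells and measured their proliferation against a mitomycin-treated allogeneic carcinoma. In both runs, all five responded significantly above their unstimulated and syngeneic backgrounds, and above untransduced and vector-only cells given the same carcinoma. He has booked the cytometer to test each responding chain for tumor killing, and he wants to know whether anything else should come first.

He can go straight ahead. A tumor proliferation screen causes trouble when its negatives are discarded, because some may kill without measurably dividing. Parallel stimulation with splenocytes of the tumor's MHC haplotype helps recover those chains. His panel has no negatives, so splenocytes could not add a candidate. He should incubate each line with untreated fluorescent carcinoma cells at 2:1 for 24 hours, add propidium iodide, and calculate the fraction of fluorescent targets that are dead. Chains qualify if they kill significantly more than control T cells and spare a syngeneic tumor.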